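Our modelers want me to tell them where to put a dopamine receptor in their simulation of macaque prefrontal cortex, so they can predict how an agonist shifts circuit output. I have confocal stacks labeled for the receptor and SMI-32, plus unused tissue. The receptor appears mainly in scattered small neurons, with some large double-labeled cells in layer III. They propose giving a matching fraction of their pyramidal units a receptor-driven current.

SMI-32 labeling in macaque cortex includes some large multipolar neurons that are probably interneurons. They are uncommon, but a receptor confined to interneurons would pick out exactly those cells. I could end up giving excitatory units a current that belongs on inhibitory ones, possibly reversing the prediction. Size won't settle it, since SMI-32 staining increases with size, and antibody controls won't either, since the labeling is real.

For now I'll describe them as large SMI-32-positive neurons of undetermined type. Of my five checks, the second and third matter most.

1. I'll survey all receptor-positive cells. If most are multipolar and obvious pyramidal neurons are blank, I should suspect that the large ones are interneurons too.
2. I'll follow double-labeled dendrites through the stacks to their cell bodies. A pyramidal call needs a pyramidal soma and a dominant apical dendrite aimed at the pia. Several similar radiating dendrites mean multipolar, and disconnected fragments stay unclassified.
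3. I'll stain tissue from the same area for the receptor and neurogranin. Real pyramidal expression should show up again.
4. I'll hold the receptor antibody and protocol fixed. If a host species clash forces a swap, I must still be able to see the large cells, because faint staining could conceal overlap.
5. I'll add GAD67 and parvalbumin, ideally alongside SMI-32. Calling a cell GABAergic takes direct labeling, though a GAD67-negative soma settles nothing.

If shape and neurogranin both support pyramidal identity, the pyramidal units get their current. If both oppose it, I'll report multipolar neurons, probably interneurons, and advise against adding it. If they conflict, I'll mark the assignment unresolved and ask for both versions to be simulated.

The evidence for these exceptions is slim and qualitative, without direct proof that they are GABAergic. Our receptor could really be pyramidal, and these sections will let me test that.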